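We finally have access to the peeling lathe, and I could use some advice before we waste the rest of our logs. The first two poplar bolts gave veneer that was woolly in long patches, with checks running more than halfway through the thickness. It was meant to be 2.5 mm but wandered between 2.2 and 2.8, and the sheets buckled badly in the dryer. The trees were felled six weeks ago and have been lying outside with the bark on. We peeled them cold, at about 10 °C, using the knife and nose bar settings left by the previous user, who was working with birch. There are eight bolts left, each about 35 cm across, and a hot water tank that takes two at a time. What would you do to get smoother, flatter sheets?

I'd reset the lathe before touching another bolt. Fresh poplar usually peels well cold, so deep checks and wandering thickness point mainly to the knife and nose bar, with drying of the logs a possible contributor.

1. Fit a freshly ground and honed knife, since poplar fibres fold over a dull edge. Start with a bevel of about 20° and clearance of 0.5 to 1°, with the edge at spindle height. Too little clearance gives alternating thick and thin veneer, while too much causes chatter. Check for play in the carriage and slipping chucks too.

2. Set the nose bar gap to about 2.2 mm, or 12% compression, and measure it at both ends. Close it in 0.05 mm steps if the checks stay deep, and open it if the surface looks crushed.

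3. Cut back the bolt ends and oven-dry a sample. Fresh poplar is often near or above 100% moisture on a dry basis, and below about 60% I'd soak the bolts for several days. Keep all eight wet from now on.

4. If checks persist, warm two bolts at 30 to 40 °C for about 24 hours and peel them straight away. Avoid going much hotter, which makes poplar woollier.

5. Dry heartwood and sapwood sheets separately, under restraint, to about 6 to 8% moisture, then cool them in a weighted stack. Even thickness should itself reduce the buckling.

Use one bolt for setting up, stopping every few turns to measure thickness and changing one thing at a time. Brush ink on the loose side and cut across the grain to see the checks. I'd aim for a third of the thickness or less, and thickness within 0.1 mm.

Watch where the wool appears. If it returns once per revolution, especially on a bolt with off-centre pith, it's probably tension wood, which also buckles in drying. Settings won't fully cure that, so clip those strips out and save your roundest, best-centred bolts for last.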